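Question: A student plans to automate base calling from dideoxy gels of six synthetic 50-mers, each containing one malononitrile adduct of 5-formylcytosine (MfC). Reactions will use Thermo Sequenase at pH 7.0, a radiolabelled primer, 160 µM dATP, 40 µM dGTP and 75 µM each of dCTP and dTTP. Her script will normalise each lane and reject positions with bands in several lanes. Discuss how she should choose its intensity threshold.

Model answer: A threshold assumes that strong bands come from terminators, yet these reactions cross a position that can be filled in two ways. If one way produces a poorly extendable end, chains stop there unaided, and their number rises with the supply of the nucleotide responsible. Such bands can be as intense as real ones.

Opposite MfC the alternatives are A and G. Kinetics for the related KlenTaq imply about 85% A insertion with her mix, although not all those chains need stall. Truncated products will appear around the adduct in every lane. A low threshold would make the script reject that region, while a high one would discard real bands elsewhere.

She should therefore correct the chemistry before calibrating. MfC is known for reading as T, but Thermo Sequenase at neutral pH pauses after inserting A, and reads through more cleanly when G is favoured. She should use 37.5 µM dATP and 150 µM dGTP, with ddATP at 1.125 µM and ddGTP at 4.5 µM in their respective tubes, and incubate for two hours at 60 °C. The script must not take ddGTP termination at the adduct as proof of C. Because some pausing may survive, each template also needs a terminator-free lane made with the new mix, and she should set the threshold above the background in that lane.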